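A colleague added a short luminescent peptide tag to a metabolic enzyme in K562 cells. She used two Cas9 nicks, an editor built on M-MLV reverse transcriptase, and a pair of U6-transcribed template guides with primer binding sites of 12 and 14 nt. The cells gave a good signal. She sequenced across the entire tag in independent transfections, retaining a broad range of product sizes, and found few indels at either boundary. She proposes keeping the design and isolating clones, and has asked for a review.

The point worth checking is whether such short binding sites could let synthesis begin elsewhere on the RNA. That is a real concern when LINE-1 ORF2p works on a polyadenylated template. Its affinity for poly(A) and tolerance of mismatches apparently allow priming on the tail, which can spoil around half of the first-strand junctions while expression continues. In that setting, I would ask for sites of about 30 nt.

Here the copying is done by M-MLV reverse transcriptase, on U6 transcripts that are made without a poly(A) tail. The conditions for that error are absent, and 12 and 14 nt are normal prime editing choices. Lengthening them on the strength of ORF2p behavior would cost time and might lower editing efficiency.

Her analysis is also sound. The reads cover both boundaries, and her size range would have kept modest insertions and deletions in view. She should report exact edits and indels as fractions of all quality-passing reads, isolate clones, and confirm the tag sequence and reading frame in each. I recommend proceeding as proposed.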